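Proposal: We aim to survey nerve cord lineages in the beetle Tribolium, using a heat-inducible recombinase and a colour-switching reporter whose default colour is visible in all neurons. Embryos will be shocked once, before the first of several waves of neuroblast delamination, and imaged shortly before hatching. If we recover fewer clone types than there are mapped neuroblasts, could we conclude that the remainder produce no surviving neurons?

Review: Patchy reporter expression is not the difficulty, given that every neuron shows the default colour. However, the founders emerge in succession and the induction happens once. Where marking depends on a founder's developmental state, latecomers can escape it and still leave healthy descendants. Your last waves might thus be declared barren merely because they never switched.

Beetles need their own test, but the fly gives grounds for caution. Heat-induced Flybow recombination seems to occur after neuroblasts leave the neuroectoderm, often following their first division, and covering the lineages takes separate cohorts shocked at stages 5–8 and stage 11.

Add a cohort shocked during the beetle's last delamination wave, and compare the types recovered. If timing is responsible, missing types should appear there. Expect that first-born cells may be absent from either cohort, and dye-label the precursors of any lineage still unaccounted for before calling it lost.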